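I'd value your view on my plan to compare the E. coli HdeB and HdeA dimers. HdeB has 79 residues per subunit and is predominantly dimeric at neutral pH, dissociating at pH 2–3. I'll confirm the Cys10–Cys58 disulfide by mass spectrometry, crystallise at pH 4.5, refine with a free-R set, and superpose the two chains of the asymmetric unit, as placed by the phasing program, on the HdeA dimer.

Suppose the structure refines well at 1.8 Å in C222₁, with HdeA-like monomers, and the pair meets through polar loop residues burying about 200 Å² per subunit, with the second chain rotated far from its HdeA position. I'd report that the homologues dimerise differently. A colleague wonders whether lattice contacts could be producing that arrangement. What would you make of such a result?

The number I keep returning to is 200 Å² per subunit. A stable dimer of a protein this size would usually bury several times that, often approaching 1,000 Å² per subunit, with a hydrophobic core. A small patch of polar loops is typical of a packing contact and would hardly hold HdeB together in solution. Could pH 4.5 have broken the dimer? That seems unlikely at crystallisation concentrations if it dissociates at pH 2–3.

So where is the real partner? The phasing program can place each chain at any symmetry-equivalent position, with no obligation to choose a biological pair. C222₁ also has crystallographic twofold axes, so each chain might form its own dimer across one. Alternatively, chain A might pair with a symmetry copy of chain B. All these choices fit the diffraction equally well, so a good free R at 1.8 Å cannot distinguish them. The disulfide only supports the monomer's fold.

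I would generate the symmetry mates, rank all interfaces in PISA, and look for a large hydrophobic one, particularly on the face that HdeA uses. Then I would superpose that assembly on HdeA. If it still differs, mutating the interface and measuring the solution mass would test it.

As it stands, you have almost certainly compared a lattice contact with the HdeA dimer, and you should not report that the homologues dimerise differently on that basis.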